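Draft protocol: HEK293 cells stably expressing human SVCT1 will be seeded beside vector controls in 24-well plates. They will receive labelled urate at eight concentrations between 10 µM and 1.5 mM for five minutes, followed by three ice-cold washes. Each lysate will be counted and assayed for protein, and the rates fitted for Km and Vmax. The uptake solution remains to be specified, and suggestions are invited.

Comments: Uneven seeding need not worry us, since protein is measured in every well.

The open choice must satisfy both solubility and biological activity, and only the first can be judged from chemistry. Inferring the second from charge states and an assumed bell-shaped pH profile can eliminate a perfectly usable condition.

For urate, that inference rates pH 10 at around 40% of normal uptake, steering us towards neutral solutions in which the upper concentrations are hard to dissolve. Yet SVCT1 shows about the same five-minute uptake at pH 10 as at 7.4. Why is unknown, and smaller effects haven't been ruled out, so add these steps.

1. Prepare sodium-matched Krebs–Ringer at pH 7.4 and pH 10, with 20 mM CAPS in the latter.
2. Confirm that uptake is linear and cells remain intact for five minutes.
3. Measure clearance of 10 µM labelled urate in both, subtract the respective controls, and calculate the ratio and its confidence interval.
4. If clearance changes substantially, report neutral clearance over the soluble range.
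5. If the ratio is near one, run all eight concentrations at pH 10. Report pH 10 constants, noting that a Km near 1.5 mM is only approximate.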